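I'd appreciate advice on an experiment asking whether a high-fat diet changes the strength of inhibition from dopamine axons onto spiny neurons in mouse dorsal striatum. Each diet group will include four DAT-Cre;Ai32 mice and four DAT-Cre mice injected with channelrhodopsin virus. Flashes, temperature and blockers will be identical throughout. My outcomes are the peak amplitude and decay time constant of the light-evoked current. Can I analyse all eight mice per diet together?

Yes, combine them. Expression route matters for these currents when you measure onset latency, which is longer with Ai32 than with virus and can distort judgments about direct connections. Your outcomes are amplitude and decay, and both are similar with the two routes. You also have the same mix of animals on each diet.

Collect the same number of sweeps per cell at a fixed interval, starting at a consistent time after break-in, so that rundown affects the groups comparably. Keep holding potential and internal solution constant, and set your series resistance limits beforehand.

For each sweep, subtract the baseline before the flash and measure the peak. Fit the falling phase with the same decay model throughout, ideally while blind to diet. Average those values within each cell.

Compare diets using a mixed model with mouse as a random effect, or use one average per mouse. Report the amplitude and decay differences with confidence intervals, and list both expression routes in your methods. Go ahead with a single pooled group of eight mice for each diet.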